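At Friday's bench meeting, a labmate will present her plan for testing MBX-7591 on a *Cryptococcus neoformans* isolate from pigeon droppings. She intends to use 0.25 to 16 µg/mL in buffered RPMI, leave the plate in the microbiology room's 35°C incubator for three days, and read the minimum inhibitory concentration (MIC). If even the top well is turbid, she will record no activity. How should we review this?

Most people facing a turbid plate would first try more drug, but that leaves the atmosphere unchanged. MBX-7591 has little effect on *C. neoformans* in broth incubated in air, whereas about 2 µg/mL inhibits it in 5% CO2. Her isolate could be an exception, and a second plate will show that. She should seed two identical plates from the same suspension, put one in each atmosphere, and report both MICs against their respective drug-free controls. We should approve a verdict of no activity only if both plates are negative and the controls are sound.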